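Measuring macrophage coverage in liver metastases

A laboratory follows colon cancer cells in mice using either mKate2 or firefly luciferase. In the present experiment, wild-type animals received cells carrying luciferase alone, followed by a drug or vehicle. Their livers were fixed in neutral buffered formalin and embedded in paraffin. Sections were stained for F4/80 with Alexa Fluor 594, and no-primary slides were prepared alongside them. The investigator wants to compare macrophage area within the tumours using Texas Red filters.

Begin by asking what in the specimen can emit in the measurement channel. When tissue expresses mKate2, the protein may remain fluorescent after fixation, embedding and dewaxing. Texas Red filters then collect both reporter and Alexa Fluor 594, making the thresholded area too large, and the stain belongs in another channel.

Here the cells carry only luciferase and the hosts are wild type. Luciferase produces light through a reaction with its substrate and adds no red fluorescence to a paraffin section. The chosen dye is suitable, and the ordinary analysis applies.

1. Choose an exposure that does not saturate the brightest stained slide. Keep illumination, gain and objective the same throughout.
2. Select tumour fields by a fixed sampling rule, with the treatment labels hidden.
3. Photograph the no-primary slides from both groups at those settings. They show tissue autofluorescence and nonspecific binding of the secondary.
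4. Outline viable tumour in each image, leaving out folds, tears and necrosis by the same criteria in both groups.
5. Set a threshold that leaves almost no positive area on the no-primary slides. Confirm on stained slides that it selects cells with the expected macrophage shape. Kupffer cells in the surrounding liver provide an internal positive control.
6. Apply that threshold to every image and calculate percentage coverage as 100 × positive area within the outline ÷ total outlined area.
7. Combine the fields into one value per mouse, and compare the groups with the animal as the unit of replication.

The result can be reported as F4/80-positive area, using the slides already in hand.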